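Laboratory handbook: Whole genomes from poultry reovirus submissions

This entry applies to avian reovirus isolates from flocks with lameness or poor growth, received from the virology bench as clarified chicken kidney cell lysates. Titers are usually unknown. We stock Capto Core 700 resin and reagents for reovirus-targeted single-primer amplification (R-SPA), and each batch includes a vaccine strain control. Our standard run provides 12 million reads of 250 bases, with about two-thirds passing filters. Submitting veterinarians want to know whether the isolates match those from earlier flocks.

1. **Perform two rounds of resin treatment and extract RNA from the unbound material.** This removes contaminants under about 700 kDa. Larger host nucleic acids probably remain, so the extract is not yet ready for amplification.

2. **Always deplete host rRNA before reverse transcription.** Hybridize DNA probes covering chicken 18S, 28S and mitochondrial RNAs. Add RNase H to cut the probe-bound RNA, use DNase I to eliminate the probes, and finish with beads. This step matters most. Skipping it typically leaves a field isolate at 1–5% viral reads, while including it usually gives over 50%.

3. **Synthesize cDNA, run R-SPA and construct libraries.** R-SPA favors reovirus but cannot overcome a large host excess. Benzonase adds little to this workflow, and sucrose gradients do not reliably deliver complete genomes.

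4. **Pilot a few submissions and map the reads to chicken and reovirus.** Our planning values have a narrow evidence base, and isolates differ considerably. Never substitute the vaccine control, because a culture-adapted strain can look good even without depletion. The values are also untested for tissues, swabs and other host cells.

5. **Calculate the pool.** Each isolate needs 200 × 23,500 / (usable read length × passing fraction × viral fraction) raw reads. The 200× mean is intended to put about 30× on every segment. Until pilot values are available, use 10% for uncharacterized isolates (280,000 reads) and 50% for plaque-purified ones (56,000). Our run holds about 42 uncharacterized isolates, so load about 32 to absorb uneven pooling. For undepleted libraries, assume 1–2%, which allows only four to eight, and anticipate failures.

6. **Subtract host reads, assemble de novo and review every segment.** Require ten segments with a combined length near 23.5 kb. Even very deep average coverage can conceal large gaps.

7. **Flag oversized assemblies.** Divergent, well-covered contigs for the same segment suggest more than one strain. Consider plaque purification or deeper sequencing before reporting a match.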